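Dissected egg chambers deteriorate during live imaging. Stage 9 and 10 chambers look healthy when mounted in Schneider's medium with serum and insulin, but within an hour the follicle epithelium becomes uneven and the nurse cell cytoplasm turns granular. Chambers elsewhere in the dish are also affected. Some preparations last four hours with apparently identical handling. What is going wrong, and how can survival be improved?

My best bet is the medium, particularly its pH, since the whole dish deteriorates together and only in some preparations. Check the complete medium just before use and adjust it to pH 6.9 to 7.0. Use 15% fetal bovine serum from one tested lot and 0.2 mg/ml insulin, added that day. Acidified insulin stock can shift the pH, so measure afterwards.

Next come evaporation and hypoxia. Use at least 200 µl in a humidified dish, or mount on a gas-permeable membrane with coverslip spacers and a halocarbon oil rim. Keep only a few ovarioles, remove older eggs and debris, and hold the stage at or below 25°C.

Dissection damage can also appear late, though it usually affects individual chambers. Use young females yeasted for one or two days, pull ovarioles from the muscle sheath without touching the chambers you want, and mount within 15 minutes.

To separate these, split one dissection between your usual mount and a generous volume in a humid dish, testing current and fresh medium in each, without imaging. Rescue by fresh medium implicates the batch, while rescue by volume implicates the mount. If all survive, check stage heating and reduce illumination. If all fail, change the serum lot and use new dishes and tools that have never touched fixative or detergent.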